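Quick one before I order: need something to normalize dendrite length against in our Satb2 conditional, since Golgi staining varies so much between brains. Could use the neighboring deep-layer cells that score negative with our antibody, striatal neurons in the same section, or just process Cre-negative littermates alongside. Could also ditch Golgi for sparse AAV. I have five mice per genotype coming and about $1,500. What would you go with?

I'd go with Cre-negative littermates, processed alongside, and compare absolute lengths. One Golgi-Cox kit should cover ten brains within your budget.

Don't normalize to the antibody-negative neighbors. They may express Satb2 below detection, deleted cells will also score negative, and Golgi combines poorly with immunostaining. Striatal neurons are a useful check on impregnation, but a risky denominator because they receive input from the cortex you're altering.

Use one batch of solution, impregnate every brain for the same time (about 14 days in the dark), and cut at 150 to 200 µm. Trace 10 to 15 well-filled neurons per mouse, blind to genotype and matched for area and depth, since layer identity can shift. Analyze mouse means or use a mixed model, bearing in mind that five per genotype will only reliably detect large effects. Run a spare brain first to settle the timing.

Sparse AAV is better if you need to confirm deletion or identity in each traced cell, though virus and a dilution pilot could use most of your money. If you switch, use dilute Flp with a Flp-dependent reporter, because AAV-Cre would delete Satb2 in your floxed controls.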